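Under the microscope, bright spots of a tagged damage-sensing protein mark a minority of yeast cells whose chromosome ends are poorly capped. The culture can grow normally, since most cells are fine, while cells with long exposed DNA strands supply most mutations near those ends.

Something similar probably happens when psychologists replace a well-rehearsed sequence of targets and time people's responses. Participants start adjusting within a few repetitions, so an average over the entire block would soften the initial slowing. Whether taken across cells or across minutes, a summary can say little about the portion where most is happening.

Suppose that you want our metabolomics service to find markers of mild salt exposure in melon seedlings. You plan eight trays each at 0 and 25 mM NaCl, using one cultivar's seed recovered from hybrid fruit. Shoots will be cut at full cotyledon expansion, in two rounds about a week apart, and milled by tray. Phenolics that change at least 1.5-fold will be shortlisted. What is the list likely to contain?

You would be applying a threshold to an average of unlike subgroups. A large shift in one is scaled down by its share of the signal, and may then fall below the cutoff.

Here the responding round resembles the damaged yeast or the first few repetitions, and the other round supplies the quiet background. If a compound rises 80% in a round that provides half the control signal, and stays level in the other, you see 1.4-fold and discard it. Expect the list to miss real markers. It may also gain misleading ones, because salt can enlarge the late group and so enrich compounds already abundant there.

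In melon, the gap between early and late sprouts at an identical stage can exceed the salt effect, and their responses can differ. Because you can separate them by hand, submit each tray's rounds individually, counted, weighed and freeze-dried, with about 0.1 g in each. We will model salt, cohort and their interaction for each compound, with tray as a random effect, and shortlist within cohorts. For whole-tray values, we will weight the cohorts by dry mass, then recalculate with the control's proportions to show how much comes from the altered mixture.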